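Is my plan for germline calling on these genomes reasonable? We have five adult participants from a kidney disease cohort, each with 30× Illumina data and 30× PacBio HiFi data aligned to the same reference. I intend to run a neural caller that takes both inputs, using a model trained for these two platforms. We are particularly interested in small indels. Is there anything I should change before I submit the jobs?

Check the accuracy and depth of your long reads first, because those largely decide whether using both inputs is safe. You have HiFi at 30×, so go ahead as planned.

The combination that causes trouble is shallow, noisy data, such as 10× R9.4.1 Nanopore, laid over sufficient Illumina coverage. Those reads offer competing indel alleles in homopolymers and short tandem repeats, and the caller can end up two or three times as wrong, even if it was trained for that situation. Your long reads are both accurate and plentiful, so that cause is absent. Illumina tends to help with the indel errors that remain in HiFi calls, perhaps removing about half.

Results are not uniform across labs or callers, so include your usual control. Use a reference sample with known variants, outside the training set, at 30× per platform. Score SNPs and indels for each platform alone and for the pair, including in repeats. Then confirm that (1 − joint F1)/(1 − best single-platform F1) is under one for indels, since those are your priority.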